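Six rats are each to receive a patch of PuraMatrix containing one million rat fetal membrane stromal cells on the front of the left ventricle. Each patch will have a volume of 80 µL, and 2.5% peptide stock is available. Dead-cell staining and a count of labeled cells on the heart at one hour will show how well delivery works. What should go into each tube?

A cell contributes to the delivered dose only if it survives mixing and then remains in place. These requirements fix the chemistry first.

Survival excludes simply neutralizing the stock with NaOH, which raises death within ten minutes. Retention excludes the sonicated, centrifuged neutral alternative, which spares cells but is nearly gone from the ventricle in an hour. Acidic gel meets both requirements for that hour, so the volume of base is zero.

Concentration is bounded next. Weak gel runs off and 1.2% harms cells, so we choose 0.8% from the working range of 0.8–1.0%.

Conservation of peptide gives stock volume = 80 × 0.8 ÷ 2.5, or about 26 µL, taken after sonicating the acidic stock.

The cells occupy half the total, in 40 µL of Hanks' balanced salt solution. Assuming that volumes add, 14 µL remains for sucrose. A final 10% requires 10 × 80 ÷ 14, or a 57% (w/v) solution.

Finally, salt triggers gelation, which fixes the timing. Prepare six separate pairs of tubes, and combine each unneutralized peptide–sucrose portion with its cells only when that heart is exposed.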